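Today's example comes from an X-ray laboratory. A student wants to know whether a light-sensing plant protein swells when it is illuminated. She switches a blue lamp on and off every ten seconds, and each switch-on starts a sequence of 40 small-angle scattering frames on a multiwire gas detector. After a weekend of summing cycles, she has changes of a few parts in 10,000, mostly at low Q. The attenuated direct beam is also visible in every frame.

A hasty analysis could report swelling that belongs to the electronics. You would divide by the direct beam, subtract the cycle mean, and credit the protein with whatever remains. But a multiwire detector can have its own modulation, locked to the frames, approaching a part in a thousand per pixel. Its phase shifts between rows, so even illumination largely averages it out. A beam spot covers too few rows for that. It seems to change in transmission, and its modulation spreads along the wires into your low-Q data. Another weekend of summing won't remove it.

So have her run buffer with the same lamp cycle, trigger, frames, geometry and beamstop, to comparable statistics. Put both runs on a common scale, and never divide their frames by that spot. For each, calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, frame k minus the cycle mean. Then interpret Z(protein) − Z(buffer).

The size I quoted rests on one neutron detector, so her buffer run must show what hers does. If its modulation is demonstrably negligible, she can skip the subtraction.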